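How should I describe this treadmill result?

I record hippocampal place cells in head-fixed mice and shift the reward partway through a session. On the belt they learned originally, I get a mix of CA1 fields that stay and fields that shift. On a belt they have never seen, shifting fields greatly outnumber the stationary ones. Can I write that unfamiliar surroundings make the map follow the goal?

Data like these come from teaching one belt and then presenting another, which makes the unfamiliar belt the second environment too. Goal coding can dominate a second environment even after it becomes familiar, so your sentence is premature.

Continue fixed-reward training there until lap totals match, then shift the reward again. Retest controls that stayed on the original belt alongside them. Recovery of the earlier mixture favors novelty, whereas a continuing excess over controls favors history. Findings are sparse and differ across labs, so you need this retest in your own mice.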